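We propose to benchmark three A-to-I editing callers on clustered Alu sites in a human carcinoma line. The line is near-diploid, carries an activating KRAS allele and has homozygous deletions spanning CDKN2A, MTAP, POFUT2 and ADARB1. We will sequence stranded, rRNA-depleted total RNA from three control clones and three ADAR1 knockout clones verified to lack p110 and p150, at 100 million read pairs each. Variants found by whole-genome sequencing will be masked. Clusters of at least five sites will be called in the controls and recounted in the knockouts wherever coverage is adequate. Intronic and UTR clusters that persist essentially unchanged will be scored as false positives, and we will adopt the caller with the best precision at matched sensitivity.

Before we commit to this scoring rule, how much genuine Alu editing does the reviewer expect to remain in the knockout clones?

Editing that survives an ADAR1 knockout normally comes from ADAR2, which can act on Alu duplexes, particularly in nuclear transcripts. In most lines, that would make persistent intronic clusters unsafe to score as errors, though results differ between labs on how much Alu editing ADAR2 sustains. This line, however, has a homozygous deletion of ADARB1, the gene encoding ADAR2. The loss of its neighbour POFUT2 is consistent with a physical deletion of that region, and every clone should inherit it.

The remaining enzymes offer no plausible substitute. ADAR3, encoded by ADARB2, has no established catalytic activity, and the ADAT enzymes act on transfer RNAs rather than long Alu duplexes. A surviving ADAR1 isoform would matter, especially interferon-inducible p150, but the clones are verified to lack both p110 and p150. RNA edited before the knockout should have decayed or been diluted away during clonal expansion. The KRAS, CDKN2A and MTAP lesions provide no other route to adenosine deamination in RNA.

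I also considered whether a cluster could appear to vanish simply because its transcript is less abundant after ADAR1 loss. Requiring adequate knockout coverage addresses that, and three clones per group limit the influence of any one clone's expression pattern. Genomic variants could mimic persistent editing, but these are masked, and any that escape the mask would rightly count as false positives. The same holds for mismatches produced by reads misaligned among similar Alu copies, which are the kind of error this benchmark should expose.

The rule is also conservative about what it condemns. A trace of residual editing would not keep a cluster of five or more sites at essentially its control level. That pattern is far more readily explained by an artefact that does not depend on either enzyme.

I therefore expect essentially no genuine Alu editing in the knockout clones, with any remaining signal reflecting technical background or unmasked variants. I am highly confident of this given the stated genotypes, and I recommend proceeding with the scoring rule as proposed.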